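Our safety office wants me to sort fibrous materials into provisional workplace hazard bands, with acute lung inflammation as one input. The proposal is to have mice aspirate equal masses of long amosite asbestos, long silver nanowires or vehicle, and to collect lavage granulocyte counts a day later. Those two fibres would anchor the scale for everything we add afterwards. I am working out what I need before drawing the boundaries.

I must check the counts against unwashed lung before setting any band. I will lavage one lung and have its partner scored blind, with ample replicates. Amosite can yield fewer granulocytes than these wires while causing worse lesions, which would turn my scale upside down. Washing samples only loose airspace cells. If congested areas give up few of them, the count understates influx, and if the count is sound, it still omits tissue damage. Should the orders conflict, I will try listing both separately and withhold any lower band for amosite.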